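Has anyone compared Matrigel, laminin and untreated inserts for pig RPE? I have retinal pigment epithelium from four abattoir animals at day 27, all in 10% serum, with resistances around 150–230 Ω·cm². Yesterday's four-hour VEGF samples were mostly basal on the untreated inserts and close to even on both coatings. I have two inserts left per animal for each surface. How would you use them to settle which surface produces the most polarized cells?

Measure how strongly bestrophin-1 (BEST1) is concentrated at the basolateral membrane, and base your decision on that. An even VEGF split after four hours is quite compatible with polarized cells on a coating, so repeating that assay could just keep flattering the untreated inserts. Trapping of VEGF under the cells is one possible reason, though it remains unconfirmed.

Tomorrow, fix in 4% paraformaldehyde for 30 minutes and save a piece for ZO-1 and actin. Give the remainder 30 minutes each in 10% and 20% sucrose, followed by 30% overnight at 4 °C. Embed, cut 10 µm cryosections across the monolayer, label BEST1 and nuclei, and image at around 63×.

Outline the basolateral and apical signals separately and work out total intensity over area for each. Your score is the first divided by the second, with anything above one pointing the right way. Compare surface means across animals. A lead smaller than the spread among pigs is a draw, which you can resolve using resistance, morphology and culture success. Check the saved piece for unbroken junctions and actin rings, and report VEGF only as supporting data.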